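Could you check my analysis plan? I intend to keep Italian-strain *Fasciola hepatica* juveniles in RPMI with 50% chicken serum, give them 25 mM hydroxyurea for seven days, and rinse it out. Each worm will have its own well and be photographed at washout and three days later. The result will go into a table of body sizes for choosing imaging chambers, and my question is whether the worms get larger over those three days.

The natural first move is to trace each worm's outline on both days and compare the areas, and that is the right one for you.

Size becomes misleading after this treatment when it is used as evidence that cells are dividing again. Three days after washout, these juveniles have grown while their EdU-labelled nuclei are still scarce, so someone screening for stem cell genes could wrongly expect transcripts to rebound. Your table concerns size itself, and the photographs measure that directly.

Use the same magnification and scale calibration on both days, and take several frames so that you can choose comparable, relaxed postures. Have the outlines traced without the dates showing. For each worm, subtract the washout area from the final area and divide by the washout area. Report the mean change with a confidence interval, along with the absolute dimensions you need for the chambers. Expect an area gain of roughly a fifth.

Go ahead with the paired photographs, and if the interval lies above zero, conclude that the worms enlarge after washout.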